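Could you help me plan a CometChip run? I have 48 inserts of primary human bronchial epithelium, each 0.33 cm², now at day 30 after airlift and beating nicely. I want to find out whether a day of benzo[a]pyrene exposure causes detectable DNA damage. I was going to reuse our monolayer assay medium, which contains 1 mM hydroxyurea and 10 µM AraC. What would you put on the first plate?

Change that medium first. Those inhibitors expose adducts by stalling repair, but concentrations that monolayers tolerate raise vehicle damage after differentiation and narrow your window. Try them basally for 24 hours at full, half, quarter, eighth and zero strength, expecting to choose quarter strength: 0.25 mM hydroxyurea with 2.5 µM AraC. At each level, compare vehicle with 25 µL of apical 30 µM benzo[a]pyrene. That delivers about 0.57 µg/cm², which should still register. These settings come from one laboratory, so check for healthy tissue, clear separation and controls near 20% tail DNA.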